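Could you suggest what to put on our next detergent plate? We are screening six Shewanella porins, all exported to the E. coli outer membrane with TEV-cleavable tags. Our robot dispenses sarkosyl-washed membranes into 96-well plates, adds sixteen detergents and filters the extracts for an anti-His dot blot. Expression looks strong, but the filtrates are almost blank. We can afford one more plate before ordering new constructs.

Spend that plate comparing untreated total membranes with washed ones. Every well so far shares the sarkosyl step, which can make a recombinant porin insoluble in otherwise effective detergents, so blank filtrates do not prove misfolding.

Test each porin both ways in 5% Elugent and 1% SB3-14, blotting equivalent amounts of filtrate, retained material and sarkosyl wash. The effect is not known to be general, so decide separately for each protein. Where skipping sarkosyl helps, extract directly and remove contaminants by chromatography. Check cleavage before scaling up, because SB3-14 can inactivate TEV.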